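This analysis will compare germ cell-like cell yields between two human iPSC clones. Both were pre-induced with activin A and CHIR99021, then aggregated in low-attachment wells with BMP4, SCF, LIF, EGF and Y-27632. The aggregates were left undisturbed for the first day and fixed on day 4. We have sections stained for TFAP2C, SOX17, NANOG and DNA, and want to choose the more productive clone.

The usual approach ranks clones by marker-positive fraction, which can mislead when induction relies on a Geltrex overlay. There, matrix must go on about 2 hours after seeding, with ROCK inhibitor kept until hour 24, because a day's delay gives cysts without germ cell-like cells. Our aggregates received BMP4 directly, so that requirement does not apply and the undisturbed first day is no concern. We will proceed normally, dividing triple-positive nuclei by all nuclei and comparing clones with independent differentiations as replicates.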